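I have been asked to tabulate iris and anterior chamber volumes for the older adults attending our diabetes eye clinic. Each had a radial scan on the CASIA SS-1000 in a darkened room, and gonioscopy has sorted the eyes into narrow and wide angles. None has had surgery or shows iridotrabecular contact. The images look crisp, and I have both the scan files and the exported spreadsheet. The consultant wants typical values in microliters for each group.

What catches my attention is that nobody edited the outlines before export. Pigment weakens the light reaching the iris root, and the pupil margin blends into the lens, so the software tends to clip both even in crisp images. I should expect the iris figures to be about 3-3.5 µL low, or 7-10%, and the chamber figures only about 1% high. Averaging more scans would preserve that bias.

Since the consultant wants absolute values, I will work through every radial slice in both groups.

First comes the root, which I will extend to the ciliary body junction. It deserves most of my time, because it is wrong on most slices and tissue far from the axis contributes the most volume. Next I will carry the iris outline to the pupil margin and the outer border of the posterior pigment epithelium.

For the chamber, I will move the angle recess to its true apex, since it often lands too far back on the ciliary body, and then fix the anterior lens surface. A colleague will check my tracing.

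I can then recompute each volume as V ≈ (π/N) Σ(A × r). Here N counts the evenly spaced full-width slices, A is the outlined area in a half-slice, and r is its centroid's distance from the scan axis. The sum covers all 2N halves, and working in millimeters gives microliters. If an iris shrinks or a chamber moves by more than a few percent, I will reopen that eye.

Should she need numbers sooner, I can add 3-3.5 µL to the iris, take 1% off the chamber and label both as estimates, trying iris additions of 0-8 µL in anything calculated from them. Those offsets rest on limited evidence, and even experts are unsure at the root, so I will check them against my first corrected eyes.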